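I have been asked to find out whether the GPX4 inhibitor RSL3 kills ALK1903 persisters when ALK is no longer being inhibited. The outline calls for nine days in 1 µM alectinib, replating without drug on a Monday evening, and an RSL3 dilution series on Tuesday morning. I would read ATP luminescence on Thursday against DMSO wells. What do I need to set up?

Above all, I need extra DMSO wells to lyse on Tuesday for phospho-ALK and total ALK, run next to untreated parental cells and persisters that never left alectinib. In these cells ALK phosphorylation is still down a day after withdrawal and comes back by about two weeks, so I expect to be dosing with ALK suppressed. Phospho-ERK and phospho-AKT cannot stand in, because both stay on while ALK is off.

I'll blot again on Thursday and describe this run as killing in inhibitor-free medium, with phospho-ALK still low at dosing. More rinses might achieve nothing, since nobody knows whether retained drug or the persister state is responsible.

That leaves the question I was actually given. My first try will be to sample on days 0, 1, 3, 7 and 15 after washout, then test RSL3 with and without alectinib at the earliest recovery. I'll also recheck alectinib tolerance then. If the cells are still tolerant and RSL3 alone kills them, I can answer yes. If tolerance has gone, I'll report the result as applying to resensitised cells.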